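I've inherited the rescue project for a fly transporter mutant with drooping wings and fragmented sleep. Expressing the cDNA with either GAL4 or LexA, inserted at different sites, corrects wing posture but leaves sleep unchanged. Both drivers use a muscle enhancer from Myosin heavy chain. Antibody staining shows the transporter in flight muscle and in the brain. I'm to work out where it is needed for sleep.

Can I read this as missing cells? I would hesitate if the drivers carried an enhancer from the transporter gene itself, since such a fragment can disturb one phenotype and mask its rescue with either activator. These use a muscle enhancer from an unrelated gene, so that concern doesn't apply. The brain has the protein and the rescue was aimed at muscle, which makes coverage the natural explanation. I'll go ahead with neuronal and glial drivers and the usual parental controls, then confirm whichever rescues sleep by knockdown in those cells.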